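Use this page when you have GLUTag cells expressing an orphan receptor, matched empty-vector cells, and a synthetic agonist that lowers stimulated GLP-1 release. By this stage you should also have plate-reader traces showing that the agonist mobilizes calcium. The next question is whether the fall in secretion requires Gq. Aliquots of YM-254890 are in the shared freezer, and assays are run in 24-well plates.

1. Evoke release with 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. PMA acts downstream of Gq, and YM-254890 spares its response.
2. Avoid forskolin/IBMX. YM suppresses that response even at 100 nM, which can conceal a real rescue.
3. Run PMA alone with and without YM in both cell populations, because interpretation requires an unaffected reference.
4. Check that the agonist still inhibits, since inhibition can be modest under PMA.
5. Compare percent inhibition between vehicle and YM, each against its own PMA-only wells. Weaker inhibition under YM implicates Gq.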